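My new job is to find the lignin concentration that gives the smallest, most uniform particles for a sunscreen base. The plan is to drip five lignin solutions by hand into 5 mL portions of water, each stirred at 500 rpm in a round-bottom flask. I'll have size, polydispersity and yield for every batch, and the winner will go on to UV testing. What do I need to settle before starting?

I need to fix the needle height, or I could mistake a mixing difference for a concentration effect. For small drops entering 5 mL of aqueous ethanol at 400–800 rpm, falling 3.5 cm mixes them about five to eight times faster than surface delivery, at least matching doubled stirring. At 200 rpm that advantage vanishes.

Lignin feeds may behave differently, so I'll clamp the needle and time four indicator additions each at 0 and 3.5 cm, doubling the speed and repeating if the gap is within scatter. After checking size, polydispersity and yield, I'll hold one height and speed for all five concentrations.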